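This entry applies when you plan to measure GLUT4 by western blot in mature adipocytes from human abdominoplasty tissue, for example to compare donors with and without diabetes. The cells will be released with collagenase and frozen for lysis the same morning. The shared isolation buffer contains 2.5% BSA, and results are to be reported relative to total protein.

The customary approach is to digest in the shared buffer and rinse well, but albumin can withstand three extra PBS washes. It registers as sample protein, so normal-looking lanes can be underloaded. Some antibodies also give a false band near 60 kDa, just above GLUT4.

1. Prepare fresh Krebs-Ringer-phosphate, pH 7.4, without BSA, since omission removes both problems. Add 0.05% collagenase I, 5 mM glucose and 50 µg/mL gentamicin.
2. Digest for 45–60 minutes at 37°C, and filter at 250 µm to remove undigested tissue.
3. Wash three times in BSA-free DPBS with matching glucose and gentamicin to clear the enzyme.
4. Check yield and integrity the first time, because evidence for unchanged yield is sparse.
5. Freeze, mix 2:1 with 1% SDS plus protease/phosphatase inhibitors, heat for 5 minutes at 95°C, and rock for 15 minutes at room temperature to extract protein.
6. Spin for 10 minutes at 14,000 rcf to separate the fat.
7. Load 10 µg of protein from the aqueous phase and normalize to stain-free signal imaged immediately after transfer.

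Reserve the shared buffer for live-cell work.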